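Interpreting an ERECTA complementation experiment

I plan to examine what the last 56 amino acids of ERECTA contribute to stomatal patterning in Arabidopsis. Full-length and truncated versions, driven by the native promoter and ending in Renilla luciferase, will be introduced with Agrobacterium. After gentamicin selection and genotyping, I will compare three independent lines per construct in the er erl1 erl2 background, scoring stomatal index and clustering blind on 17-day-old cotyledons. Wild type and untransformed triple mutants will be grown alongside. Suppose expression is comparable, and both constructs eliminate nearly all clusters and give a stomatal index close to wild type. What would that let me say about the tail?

Let's put the comparisons on the board. The triple mutant makes abundant clustered stomata and has no ERECTA-family receptor to cover for a defective transgene. Our two constructs share promoter, tag and background, and their expression is comparable, so rescue in three independent truncated lines has to come from the shortened receptor.

Does the tag really cancel? In one construct it follows the tail, and in the other it sits closer to the kinase, where it might dampen an overactive receptor. For that to hide a large increase, the interference would have to offset it fairly closely, and nothing here suggests such a coincidence. Both fusions evidently work. More importantly, a tag that hinders the receptor cannot explain successful rescue without an essential part, and an unrelated luciferase is unlikely to replace a specific tail function. An untagged pair would matter only if we wanted to claim that the tail has no inhibitory role.

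Next we ask whether equal rescue means equal activity. Once clusters are gone, extra signalling cannot remove more, so a modest difference could be hidden. Stomatal index gives us some further range, since strongly increased signalling should push it below wild type. This limits claims about fine tuning, but not about whether the tail is required.

Finally, our transformants have been through gentamicin selection, while the untransformed controls cannot be. If we scored seedlings on the drug, stress might shift the index somewhat, but it would hardly restore orderly spacing, and both constructs would share the exposure. Scoring genotyped progeny on drug-free medium removes that difference.

We could therefore say that the last 56 amino acids are dispensable for ERECTA to restrict stomatal production and enforce spacing in cotyledons at these expression levels, even without ERL1 and ERL2. Subtle regulatory effects and roles in other organs would remain open.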